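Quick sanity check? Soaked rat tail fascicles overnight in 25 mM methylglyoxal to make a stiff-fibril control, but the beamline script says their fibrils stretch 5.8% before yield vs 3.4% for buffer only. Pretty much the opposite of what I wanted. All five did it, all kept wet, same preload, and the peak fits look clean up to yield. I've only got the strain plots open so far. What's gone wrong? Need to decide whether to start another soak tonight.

The soak probably worked, and I wouldn't start another on this evidence. Methylglyoxal can shorten the D-period at preload (D₀), and your script probably calculates strain from each sample's own D₀. Starting about 1.5 nm shorter would turn 3.4% into 5.8% even if both groups yield at the same period. The cross-links also restrict sliding within and between fibrils, so the fibrils can carry more load.

Strain at yield doesn't tell you stiffness, though. For that you need the force data and D in nanometres, and you can check tonight.

1. Compare D₀ between groups, then absolute D at yield. If the treated fibrils start shorter and yield at the same D, the extra strain just recovers the shortening. Only say they reach a longer period if D at yield is higher. If D₀ differs, report both values, with percentage strain secondary.
2. Open the load records and compare yield stress, using wet cross-sectional areas. It should be higher in the treated fascicles.
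3. Plot smoothed stress against absolute D and compare maximum slopes in MPa/nm, since the same strain interval may cover different parts of the two curves. A steeper slope means a higher apparent fibril stiffness. The same slope continuing to higher stress means stronger fibrils of similar stiffness, which is my bet.
4. Plot D against tissue strain. A steeper slope after treatment supports reduced sliding.
5. If the treated stress slope is clearly shallower, check the areas for swelling, then check the script's yield pick by hand on one sample per group. Cross-linked fascicles can break with little yielding, so the script may be marking failure.

If the stress slopes match, keep these samples and describe them as a cross-linked control. A longer or stronger soak may just shorten D₀ further and make them more brittle. If you really need a higher fibril modulus, pilot glutaraldehyde on a few spares, perhaps 0.1 to 0.5% for an hour or two in a fume hood, then rinse well and measure the slope before relying on it.

I'd only repeat the methylglyoxal soak if you need more specimens or neither D₀ nor yield stress has changed. Save the offcuts either way, since increased fluorescence or a higher shrinkage temperature will confirm the treatment independently.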